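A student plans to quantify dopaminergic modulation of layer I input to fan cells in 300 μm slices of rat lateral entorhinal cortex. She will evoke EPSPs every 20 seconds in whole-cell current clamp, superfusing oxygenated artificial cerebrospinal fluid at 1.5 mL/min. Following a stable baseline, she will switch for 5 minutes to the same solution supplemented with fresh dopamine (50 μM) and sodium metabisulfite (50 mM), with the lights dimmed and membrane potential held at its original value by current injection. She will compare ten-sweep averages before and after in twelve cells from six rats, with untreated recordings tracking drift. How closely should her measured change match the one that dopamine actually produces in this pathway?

Let's start with what the electrode responds to. EPSP amplitude depends on how many axons fire, how much glutamate they release, the ionic driving force and the cell's input resistance. Holding the membrane potential steady does not protect most of these, so we need to ask what else changes when she switches solutions.

Dopamine arrives with metabisulfite, which is a sensible antioxidant at the usual concentration of roughly 50 μM. Here we have 50 mM, a thousand times more. Each formula unit yields two sodium ions and two bisulfite ions, so we add 100 mM sodium and roughly 200 mOsm to a solution of about 300. Bisulfite is also acidic, enough to overwhelm a typical 26 mM bicarbonate buffer and pull the pH well below 7. Sulfite also consumes dissolved oxygen, of which we have only about 1 mM. Much smaller changes in osmolarity, pH or oxygen alter synaptic transmission, and five minutes delivers 7.5 mL, ample to reach the slice.

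Now suppose dopamine did nothing at all. We would still expect a large change, most likely a depressed EPSP with shifts in holding current and input resistance, perhaps with poor recovery or loss of the recording. That could easily pass for dopaminergic suppression. The untreated recordings would stay flat because they never meet the antioxidant, making the artefact look convincing.

As written, then, her measurement should match the true effect poorly. It will probably exaggerate suppression, and the dopamine component will not be recoverable. She should check whether mM is a slip for μM, use about 50 μM metabisulfite, and confirm pH and osmolarity. With that concentration present in baseline, dopamine, washout and control solutions, her comparison should give a fair estimate.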